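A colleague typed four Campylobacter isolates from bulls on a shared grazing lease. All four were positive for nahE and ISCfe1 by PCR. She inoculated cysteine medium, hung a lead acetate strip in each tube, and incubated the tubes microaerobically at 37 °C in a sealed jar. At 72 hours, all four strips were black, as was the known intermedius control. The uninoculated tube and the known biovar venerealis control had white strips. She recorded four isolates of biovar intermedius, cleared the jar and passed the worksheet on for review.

Her calls are correct, and she had no reason to keep the jar going.

Stopping at 72 hours causes trouble when a test strip is still white. Roughly a fifth of intermedius isolates have not made detectable H₂S by then and can be mistaken for biovar venerealis. Such a tube needs another reading at five days, followed by L-cysteine transporter PCR if it stays negative. Here, every test strip had already blackened, so no isolate could have been missed for being slow.

The review therefore covers the ordinary points.

1. The subspecies was properly established. Both nahE and ISCfe1 are required, because subspecies *fetus* usually blackens the strip too, and *C. hyointestinalis* can carry ISCfe1. She had both markers for each isolate and did not depend on glycine tolerance.
2. The conditions were right. She used cysteine medium and lead acetate strips at 37 °C, under a microaerobic atmosphere in a sealed container.
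3. The controls behaved. The white strip over uninoculated medium gives no sign of contaminated medium or stray blackening, and the two known strains gave their expected reactions.
4. The interpretation follows. Blackening at 72 hours indicates intermedius, and two more days of incubation could not change that call. There are no negative isolates to send for transporter PCR.
5. The report should give the method and the incubation time. Suitable wording is: "These isolates are *Campylobacter fetus* subsp. *venerealis* biovar intermedius. The subspecies was determined by nahE and ISCfe1 PCR, and H₂S was detected by lead acetate strip over cysteine medium at 72 hours."

The worksheet can be signed as it stands. The submitting veterinarian should receive the final result today, with a note that this biovar causes bovine genital campylobacteriosis.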